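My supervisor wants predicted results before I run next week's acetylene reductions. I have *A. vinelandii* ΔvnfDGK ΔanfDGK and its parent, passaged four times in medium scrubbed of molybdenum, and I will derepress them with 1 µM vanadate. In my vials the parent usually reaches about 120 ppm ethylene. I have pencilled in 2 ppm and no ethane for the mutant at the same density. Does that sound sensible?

Under these conditions the double mutant accumulates abundant NifDK while keeping its vanadium cofactor genes, so losing the alternative enzymes need not silence it. Write down roughly 120 ppm ethylene and 0.7 ppm ethane, or 0.6%, for both strains. Calibrate accordingly, and use uninoculated medium as your zero.

If ethane appears, it does not demonstrate a surviving alternative nitrogenase, because NifDK holding FeV-co could produce it. That explanation is unproven and the forecast rests on little data, so run a pilot, include a culture without vanadium, and blot for NifDK.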